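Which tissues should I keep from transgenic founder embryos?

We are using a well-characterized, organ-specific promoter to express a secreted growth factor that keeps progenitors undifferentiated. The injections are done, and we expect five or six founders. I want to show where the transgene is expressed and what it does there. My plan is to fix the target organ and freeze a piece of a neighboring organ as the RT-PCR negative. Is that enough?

Best answer: Keep more, because that neighbor may express your construct. Promoter maps can miss faint, early activity, and your factor may preserve and expand cells that would normally switch the promoter off. With the "pancreatic" Pdx1 promoter driving FGF10, expect malformed lungs in roughly half of founders. The mechanism is inferred, so treat it as a possibility to test for your construct.

List organs that share an origin with your target and respond to the factor, judging by receptors and knockout phenotypes. Stain them at bud stages for the promoter's endogenous product, exposing long enough to see weak signal.

Collect before birth and keep these organs from every founder. Process every lobe or subdivision separately, since just one may be affected. Use transgene-specific RT-PCR and in situ hybridization at several levels, because secreted protein spreads beyond the small clusters that may produce it. Take your negatives from nontransgenic littermates.

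Finally, count affected independent founders. Recurrence in one organ implicates the construct. Co-staining that shows the endogenous protein persisting alongside your factor supports maintenance of an early population.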